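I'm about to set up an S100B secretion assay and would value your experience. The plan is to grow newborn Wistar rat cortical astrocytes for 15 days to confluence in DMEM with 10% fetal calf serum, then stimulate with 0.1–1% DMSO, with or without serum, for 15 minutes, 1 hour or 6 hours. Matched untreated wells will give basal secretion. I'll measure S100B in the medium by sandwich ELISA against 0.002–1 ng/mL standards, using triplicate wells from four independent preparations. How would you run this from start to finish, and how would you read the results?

My first question is whether S100B in the medium could reflect leakage. Cells hold far more than they release, so even a percent or so of extra lysis could matter. However, DMSO generally permeabilises membranes at concentrations well above 1%, and confluent astrocytes should tolerate these doses for six hours. I'd check damage at the top dose, but I don't expect it to drive the result. LDH assays work best in low-background medium, and serum brings its own LDH, so I'd use propidium iodide counts.

Next I consider the calibration, which assumes that samples behave like purified protein in buffer. Calf serum can alter antibody binding and may contribute cross-reacting bovine S100B. A constant background cancels when I subtract matched untreated wells, although it would compress percentage changes and distort comparisons between serum conditions. Cell-free blanks and standards in the matching medium deal with that.

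Finally, changing the medium and withdrawing serum can themselves alter release, perhaps as much as DMSO does at 15 minutes. The matched wells cover this provided they are handled identically.

I'd therefore run the plan as designed. I'd feed every three to four days, confirm confluence and GFAP staining, and on day 15 rinse gently and add equal volumes of warm medium containing premixed DMSO or none. Using separate wells for each time, I'd collect the medium, spin out cells, freeze aliquots and lyse the monolayers for protein and cellular S100B. A pilot dilution series with spike recovery, including 1% DMSO, would place samples within 0.002–1 ng/mL. I'd correct for blanks and dilution, normalise to protein, and express each result against basal release for the same preparation, time and serum condition, giving four independent values. I'd read a dose-related rise with intact membranes as stimulated secretion, a rise accompanied by dye uptake as possible leakage, and a flat response as no detectable DMSO effect.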